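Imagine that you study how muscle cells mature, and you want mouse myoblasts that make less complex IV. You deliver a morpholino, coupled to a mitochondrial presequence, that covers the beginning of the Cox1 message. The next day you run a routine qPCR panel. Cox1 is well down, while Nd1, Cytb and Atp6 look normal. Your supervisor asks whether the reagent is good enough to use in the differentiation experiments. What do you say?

Keep the reagent, and test whether it selectively stops Cox1 synthesis. You may want to reject it, since an oligo that cannot cleave RNA seemingly has no business lowering it. Yet in cultured human cells, blocking COX1 this way can make the transcript fall quickly and steeply. Binding at an internal site does not do that, and neither does silencing in isolated mitochondria.

So shut off cytosolic ribosomes with emetine and label newly made proteins. Within the first 48 hours, compute 2^(−ΔΔCt) against a nuclear transcript and again against your other mitochondrial messages. A fall by both measures, with steady mitochondrial DNA, indicates selective loss.

Next, try an internal morpholino, around nucleotide 200, and thiamphenicol, measuring synthesis and RNA for each. If only the drug lowers both, that supports the proposed explanation, impaired translation. If the RNA survives the drug, your result can still be real. Different labs see COX1 mRNA fall, rise or hold with ribosome inhibitors, and nobody knows why.

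Remember that the depletion evidence rests on one human line. Check it in mouse, one transcript at a time.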